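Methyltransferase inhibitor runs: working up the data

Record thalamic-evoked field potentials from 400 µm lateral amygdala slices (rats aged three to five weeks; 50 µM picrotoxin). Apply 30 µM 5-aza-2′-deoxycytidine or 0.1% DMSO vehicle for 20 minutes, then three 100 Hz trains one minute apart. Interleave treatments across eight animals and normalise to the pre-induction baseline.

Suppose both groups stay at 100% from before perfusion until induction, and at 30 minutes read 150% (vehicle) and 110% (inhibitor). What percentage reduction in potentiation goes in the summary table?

Potentiation is the rise above baseline, so it is 50 percentage points with vehicle and 10 with inhibitor. Comparing the raw readings would give 27%, which describes the reduction in total response.

If the tabulated figure proved wrong despite good controls, the first suspect would be normalisation, since a drug that altered basal transmission would shift the denominator unnoticed. Here both groups stay at 100% from before perfusion until induction, which rules that out.

What remains unseen is a delayed depression unrelated to the trains. To explain the whole difference, the inhibitor would have to lower transmission by about 27% within 30 minutes after doing nothing for 20. An untetanised, drug-treated recording would test this, but the flat baseline makes it unlikely. The drug could also alter responses during the trains independently of DNA methylation, but that would change the mechanistic interpretation while leaving the measured reduction intact.

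The table should show an 80% reduction in potentiation at 30 minutes, calculated as (50 − 10)/50 × 100, alongside the readings of 150% and 110% of baseline, and attributed to 5-aza-2′-deoxycytidine treatment.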